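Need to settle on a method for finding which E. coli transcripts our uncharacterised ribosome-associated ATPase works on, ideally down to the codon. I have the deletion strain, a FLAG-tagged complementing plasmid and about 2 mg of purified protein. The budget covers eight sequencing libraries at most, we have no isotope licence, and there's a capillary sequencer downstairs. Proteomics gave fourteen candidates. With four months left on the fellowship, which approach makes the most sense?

I'd do ribosome profiling, then confirm the best sites by fluorescent toeprinting on the capillary sequencer. Your fourteen candidates may be indirect effects, and profiling searches genome-wide without isotopes.

- Use the eight libraries for wild type and deletion, with two biological replicates each of footprints and matched RNA-seq. Grow cells as you did for proteomics.
- Harvest by rapid filtration and flash freezing, without chloramphenicol pretreatment, which distorts pauses. Digest with MNase, select roughly 15 to 45 nt, deplete rRNA and map 3′ ends. Aim for 20 to 30 million reads per footprint library.
- While waiting, set up 5 µl PURExpress toeprints with a 6-FAM primer about 100 nt downstream of each region of interest. Compare no protein with about 0.5 and 2 µM ATPase, including a thiostrepton control and dideoxy ladder.

Allow two months for profiling, one for toeprinting and one for reporter complementation and overruns. Book sequencing now, and check that the FLAG construct rescues and the purified protein hydrolyses ATP.

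If nobody nearby makes profiling libraries, or turnaround exceeds six weeks, go straight to toeprinting the fourteen, starting with their early coding regions. FLAG-selective profiling is better for showing direct binding, but I'd choose it only if you already have a pulldown that recovers ribosomes.

A blank toeprint doesn't exclude a candidate, since ribosomes that fall off leave no band. If your protein is an EttA-like ABC-F, a hydrolysis-deficient Walker B mutant might trap them at the site. That may not work beyond EttA, so check that any internal band disappears when you mutate the suspect motif.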